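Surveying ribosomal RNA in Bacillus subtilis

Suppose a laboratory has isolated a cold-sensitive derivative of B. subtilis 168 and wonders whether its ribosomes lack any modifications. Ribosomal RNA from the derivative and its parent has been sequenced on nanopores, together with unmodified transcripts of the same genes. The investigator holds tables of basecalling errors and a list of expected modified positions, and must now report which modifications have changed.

Begin by mapping what the parent reveals, because subtracting the derivative's calls from the expected list confuses invisible sites with lost ones. Build this map one position at a time. In E. coli analysed with RNA002 and ELIGOS, the three m5C sites, m4Cm1402 and m6A1618 normally escape detection, yet m6A2030 is called. Excluding all m6A would discard a missing A2030 call, and with it the evidence for reduced RlmJ methylation.

That pattern varies between laboratories and cannot be assumed for Bacillus, so establish your own. Process both strains identically against the transcripts. In ELIGOS, begin with a minimum odds ratio of 2.5 and a maximum adjusted P of 0.00001, tune on known parental sites, and inspect five nucleotides on each side.

An absence becomes a candidate only where the parent is called and the derivative is well covered. All other absences are undetermined. For candidates, errors at the transcript's level support loss, intermediate errors suggest partial modification, and parental levels implicate the threshold. Finally, examine the responsible gene and promoter, and confirm with a site-specific assay.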